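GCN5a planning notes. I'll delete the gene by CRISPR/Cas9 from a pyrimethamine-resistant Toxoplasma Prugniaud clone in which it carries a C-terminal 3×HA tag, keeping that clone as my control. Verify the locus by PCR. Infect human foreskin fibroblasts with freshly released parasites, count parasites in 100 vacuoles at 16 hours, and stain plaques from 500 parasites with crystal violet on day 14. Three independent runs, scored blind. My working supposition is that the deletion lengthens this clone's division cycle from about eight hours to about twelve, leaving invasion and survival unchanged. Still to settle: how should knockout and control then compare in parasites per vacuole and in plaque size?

If this comparison misled despite a correct PCR and healthy controls, the cause would lie in something those checks cannot see. One candidate is an effect of the HA tag on growth. However, the tagged clone is the knockout's direct parent, and the supposed eight-hour cycle already includes any such effect. The tag could limit extrapolation to untagged parasites, but cannot change this comparison.

Another candidate is an unrelated change acquired during editing and cloning, which locus PCR would miss. One large enough to lengthen the cycle by half is unlikely, and a second knockout clone or complementation would settle attribution.

Sixteen hours allows about two control cycles and 1.3 knockout cycles. Controls should therefore approach four parasites per vacuole, while knockouts should mostly have two, with some fours, averaging roughly 2.5. Any lag after invasion will lower both figures. Fourteen days allows about 42 versus 28 cycles, so knockout plaques should be clearly smaller. Because plaques expand at their edges, a rough estimate is two thirds of the control diameter, or about half the area. With invasion and survival unchanged, plaque numbers should be similar, provided the smallest are counted.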